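A signal that can move will sometimes report its source in the wrong place. To follow mitochondria passing between cells, microscopists stain donors and add unstained recipients. Even rinsed donors keep shedding dye, which colours the recipients' own mitochondria and exaggerates transfer. Any assay of neighbouring compartments can suffer such borrowing.

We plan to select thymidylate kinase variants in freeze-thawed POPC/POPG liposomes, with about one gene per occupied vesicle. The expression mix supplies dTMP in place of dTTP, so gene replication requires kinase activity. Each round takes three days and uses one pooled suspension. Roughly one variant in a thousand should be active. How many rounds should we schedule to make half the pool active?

The schedule assumes that a small molecule benefits only the compartment that made it, and sharing would narrow the winners' lead. Producer vesicles are the stained donors here, and nucleotide is the dye. In guanylate kinase selections, inactive genes amplify beside producers, probably through leakage despite the product's charge. That is only a suspicion for this enzyme and membrane, but ignoring it could mean stopping several rounds early. Loose dye can be washed out beforehand, whereas nucleotide is made during the assay and must be held in.

1. Prepare membranes with and without 30 mol% cholesterol, a starting point for reducing cross-feeding.
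2. Encapsulate active and inactive genes separately.
3. Incubate replicates alone and mixed 1:1 after the last thaw, with DNase outside.
4. Measure each gene by qPCR. Greater inactive amplification in the mixture indicates cross-feeding.
5. Divide active by inactive amplification, choose the best membrane with adequate yield, and confirm with premixed templates.
6. Schedule from that factor. A thousandfold gain needs about seven rounds at threefold, or four at sixfold.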